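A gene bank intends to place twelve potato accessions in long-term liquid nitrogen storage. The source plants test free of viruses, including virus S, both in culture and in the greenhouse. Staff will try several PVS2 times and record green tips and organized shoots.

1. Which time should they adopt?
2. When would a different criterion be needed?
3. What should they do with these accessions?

1. Adopt the time that gives the most organized shoots per tip frozen. Storage must return growing plants, and many green tips never regrow.

2. Virus tests would have to decide if the aim were to remove virus S. It persists through ordinary freezing despite good regrowth, so infected potato shoots should first receive ribavirin or, failing that, heat.

3. These accessions have no virus to remove, so pretreatment or a punishing exposure would waste material. Staff should go ahead and bank each one using the time at which it regrows best.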